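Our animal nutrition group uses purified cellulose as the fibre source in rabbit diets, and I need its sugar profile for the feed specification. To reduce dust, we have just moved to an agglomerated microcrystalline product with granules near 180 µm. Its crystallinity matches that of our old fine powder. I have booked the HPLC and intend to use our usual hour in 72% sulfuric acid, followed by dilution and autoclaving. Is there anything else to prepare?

Book a ball mill too, and allow three more hours. Granular grades can survive a treatment that dissolves fine cellulose of the same crystallinity. Your specification would then understate glucan and exaggerate hemicellulose's share of the fibre.

Mill and dry the new ingredient. Accurately weigh triplicates of about 5 mg, work 50 µL of 72% (w/w) acid through each, and leave them for four hours at room temperature with occasional mixing. Carefully dilute with 1.45 mL of water, autoclave with sugar recovery standards for an hour at 121 °C, and centrifuge, noting any sediment.

That timing has not been established across products, so include one-hour tubes and your old powder. A gain in glucose with level xylose and mannose supports the longer soak. A drop in xylose means that sugar is being destroyed.

For each polymer, the percentage is 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional standard recovery), using 0.90 for hexoses and 0.88 for pentoses. Quote the actual total, even if it falls several points below 100. Hay and complete feeds would need their own validation.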